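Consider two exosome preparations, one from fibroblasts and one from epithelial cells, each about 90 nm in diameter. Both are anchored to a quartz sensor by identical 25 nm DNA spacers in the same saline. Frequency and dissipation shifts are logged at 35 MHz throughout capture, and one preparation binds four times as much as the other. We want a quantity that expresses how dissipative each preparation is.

Conventionally one extrapolates ΔD/|Δf| linearly to zero, but here that intercept depends on the fitting window. To see why, let θ be coverage. Tethered spheres give |Δf| = kθ, while their overlapping flow fields give approximately ΔD = cθ^0.85, an empirical scaling. Dividing yields a ratio proportional to θ^−0.15, which never levels off at measurable coverages.

Substituting θ = |Δf|/k instead gives ΔD = a|Δf|^0.85, where a = c/k^0.85 contains no coverage. So zero both signals before capture, verify the exponent on logarithmic axes, and compare the preparations by ln a = mean(ln ΔD − 0.85 ln |Δf|).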